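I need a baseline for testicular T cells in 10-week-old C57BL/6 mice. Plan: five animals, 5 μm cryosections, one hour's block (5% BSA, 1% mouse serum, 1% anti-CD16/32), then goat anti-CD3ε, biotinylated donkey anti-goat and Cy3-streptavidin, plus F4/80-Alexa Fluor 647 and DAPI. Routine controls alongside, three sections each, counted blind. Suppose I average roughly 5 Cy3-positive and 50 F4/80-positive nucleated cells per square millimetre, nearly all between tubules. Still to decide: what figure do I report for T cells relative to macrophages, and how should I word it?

Your ratio depends mostly on whether those few Cy3-positive cells are really T cells. The interstitium contains macrophages that can bind antibodies through Fc receptors, and Leydig cells whose endogenous biotin can bind streptavidin. Your block addresses the first, though not the second. However, Leydig cells outnumber macrophages, so widespread background from either should give tens to hundreds of positive cells per square millimetre, whereas you have five. A few false positives could still matter at that density, but your routine goat IgG or no-primary controls, carried through streptavidin, would reveal them. If those are clean and the cells are small, rim-stained and F4/80-negative, nonspecific staining is unlikely to change the answer. Their position between tubules is also what healthy testis should show.

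Thin sections slightly favour larger nuclei, and macrophage processes can be assigned to a neighbouring nucleus. Both could modestly inflate the macrophage count, but are very unlikely to create a tenfold difference. They are a reason to report a rounded ratio of section counts.

I would report about one T cell per ten macrophages, calculating the ratio for each mouse and giving the mean and spread across the five. You could write: "In 5 μm testis sections from 10-week-old C57BL/6 mice, CD3ε-positive T cells were approximately one-tenth as numerous as F4/80-positive macrophages (about 5 versus 50 nucleated profiles per mm² of section; n = 5 mice), and both populations were almost entirely interstitial."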